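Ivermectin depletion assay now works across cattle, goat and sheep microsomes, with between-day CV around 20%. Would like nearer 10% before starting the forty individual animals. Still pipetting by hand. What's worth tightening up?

I'd tighten ivermectin handling first, because it sticks to plastic and comes out of aqueous solution easily. Skip intermediate dilutions in buffer and spike single-use stock aliquots directly into the microsomal suspension, keeping solvent constant at 0.5% or less. Use a separate glass vial for each time point and quench in that vial with three volumes of cold acetonitrile containing internal standard, ideally deuterated ivermectin.

Next, standardise the enzyme and timing. Use single-thaw microsome aliquots, mix before dispensing, make NADPH fresh and prewarm for five minutes at 37°C. Hand pipetting can reach 10% if you use master mixes, staggered starts and a positive-displacement pipette for solvents.

Check how much depletion you get, since shallow slopes are inherently noisy. Aim for at least 50% loss over five or six time points, adjusting protein for each species if necessary. If you use LC-MS, shifting sodium adduct formation can also add scatter, so monitor the ammonium adduct with about 5 mM ammonium formate in the mobile phase.

Before starting the animals, run one pool in triplicate on three days, reinjecting a stored extract each day. Variable reinjections point to the analysis, scattered replicates to handling, and whole-day shifts to reagents or temperature. If you plateau near 15%, assay each animal on two days, with species balanced across runs and that pool included every time. Give each animal its own no-NADPH control unless you've shown that recovery is equal, since non-metabolic loss may differ between preparations, even in glass.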